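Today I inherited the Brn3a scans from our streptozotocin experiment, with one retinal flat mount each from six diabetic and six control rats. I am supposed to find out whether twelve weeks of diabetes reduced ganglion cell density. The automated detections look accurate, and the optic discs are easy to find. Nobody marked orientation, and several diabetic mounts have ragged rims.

Above all, I must measure the same region in every eye. Ragged mounts have probably lost cell-poor periphery, which raises their overall density while lowering their totals, so real diabetic loss could be hidden. Lacking orientation marks, I will approximate a match using the largest disc-centered radius preserved in all twelve mounts. Inside that circle, I will divide cells by tissue area, excluding relief cuts, to get one value per rat. I will show whole-mount densities alongside and make no claim about retina beyond the circle.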